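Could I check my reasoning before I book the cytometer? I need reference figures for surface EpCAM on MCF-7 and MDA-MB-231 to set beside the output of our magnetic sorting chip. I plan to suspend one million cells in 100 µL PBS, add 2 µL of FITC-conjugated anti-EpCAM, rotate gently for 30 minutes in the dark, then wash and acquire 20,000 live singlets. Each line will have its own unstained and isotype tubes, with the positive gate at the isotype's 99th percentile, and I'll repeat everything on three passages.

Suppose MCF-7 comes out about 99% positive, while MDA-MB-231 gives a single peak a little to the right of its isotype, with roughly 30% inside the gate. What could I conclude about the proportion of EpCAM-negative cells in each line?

The gate tells you which cells are brighter than nearly all of the isotype tube, so I'd think about what falling below it means. Cells autofluoresce appreciably in the FITC channel. Could that hide real EpCAM? It won't matter for MCF-7, whose signal is far above background. Your MDA-MB-231 shift, though, is smaller than the spread of the background, so many weakly stained cells must land below the gate. The isotype locates that background but cannot remove the overlap.

The shape matters too. If every cell carried a little EpCAM, the whole peak would slide right and its upper 30% could cross the line, just as you describe. Some true negatives could also be hidden within it.

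I'd report median fluorescence relative to isotype and show the overlays. A titrated APC or PE conjugate, ideally with a knockout control, would resolve the dim cells better.

So MCF-7 has at most about 1% negative cells. MDA-MB-231 is EpCAM-low with an undetermined negative fraction, and you cannot call it 70% negative.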